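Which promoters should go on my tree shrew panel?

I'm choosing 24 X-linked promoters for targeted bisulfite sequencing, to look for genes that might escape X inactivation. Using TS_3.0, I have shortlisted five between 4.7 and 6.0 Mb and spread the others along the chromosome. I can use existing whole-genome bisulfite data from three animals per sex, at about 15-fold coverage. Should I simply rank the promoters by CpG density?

Your five promoters at 4.7–6.0 Mb fall inside a block, about 4.54–6.14 Mb, that yields DNA reads only in males. It is likely Y sequence assembled into the X, even though TS_3.0 lists no Y. However good their CpG density, they cannot report on X inactivation in females who lack them.

Screen the rest with your existing data, which are deep enough. Use read depth rather than methylation fractions, and go back to the alignments, since a table of CpGs covered in both sexes has already lost what you need. In windows around each promoter, average depth with zeros included, normalise to the animal's autosomes, and divide female by male.

Around two fits X-specific sequence, while around one fits pseudoautosomal or autosomal sequence. Try about 0.3 as the line below which a bisulfite window becomes candidate Y, bearing in mind that Y can land above it. Confirm those by male-specific PCR, watching for primers that also amplify a similar X copy.

Replace the five with promoters whose ratios sit near two, and then sort by CpG density.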